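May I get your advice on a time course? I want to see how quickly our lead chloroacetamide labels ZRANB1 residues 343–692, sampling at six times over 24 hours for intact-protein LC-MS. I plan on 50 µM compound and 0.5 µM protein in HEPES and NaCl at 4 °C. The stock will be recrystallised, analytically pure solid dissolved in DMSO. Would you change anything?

No, your design is fine. Experience from screens, though not from controlled tests, is that this ZRANB1 construct loses its MS signal when given crude chloroacetamides quenched with hydroxylamine. Your stock comes from pure solid, so there is no quench present either to destabilise the protein or to disturb its detection.

Run the six time points with your normal DMSO control. At each one, divide the adduct intensity by the sum of the adduct and unmodified protein intensities, and plot that fraction against time to obtain the labelling rate.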